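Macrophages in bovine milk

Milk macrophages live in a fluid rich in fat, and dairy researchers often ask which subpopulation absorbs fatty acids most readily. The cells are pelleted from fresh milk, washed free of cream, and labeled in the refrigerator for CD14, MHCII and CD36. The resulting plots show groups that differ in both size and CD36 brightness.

Neither feature establishes uptake. Both mislead in naive mouse peritoneum, where small MHCII+CD206+ macrophages absorb more than F4/80-high residents despite weaker cold CD36 labeling, and where MHCII-high cells expose extra CD36 within 20 minutes of warming. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts predict correctly there, so examine these first.

Because cattle may differ, rank the groups within each cow by fluorescence after 20 minutes in 5 µM BODIPY C16 at 37 °C. For each group, also divide background-corrected CD36 after warming by its cold value. Ratios exceeding one suggest that refrigerated labeling understates availability.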